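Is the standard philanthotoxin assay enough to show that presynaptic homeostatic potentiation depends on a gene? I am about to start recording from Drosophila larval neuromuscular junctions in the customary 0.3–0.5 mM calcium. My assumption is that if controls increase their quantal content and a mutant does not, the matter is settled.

That assay gives you a candidate. An occasional mutant fails completely there but compensates fully at 1.5 mM calcium, because potentiation is still triggered and needs more calcium to be expressed. In your saline it looks just like a mutant that never compensates.

Repeat the comparison at 1.5 mM, including treated and untreated muscles of both genotypes, without changing magnesium or how you record. If compensation returns, describe the defect as calcium-sensitive. Say the gene is required only when the mutant fails at both concentrations and controls succeed, and quote those concentrations.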